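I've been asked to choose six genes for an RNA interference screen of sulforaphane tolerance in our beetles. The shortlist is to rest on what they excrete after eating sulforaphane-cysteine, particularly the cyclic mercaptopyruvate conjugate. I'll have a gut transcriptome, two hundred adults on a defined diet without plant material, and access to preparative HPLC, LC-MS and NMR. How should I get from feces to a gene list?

The obvious worry is that a food plant made the metabolite, but this diet contains none.

What bothers me more is using a molecule in a vial as a record of events in an animal. Anything unstable keeps changing while I work, and I end up studying its successor. Virologists have this trouble with respiratory syncytial virus: its fusion protein can refold within days in the refrigerator, leaving plenty of protein but little of the original shape.

My perishable form would be the conjugate's 4-amino analogue, which is known to become the hydroxy compound during cartridge cleanup and preparative HPLC. If I purified first, I'd see the cysteine nitrogen missing and might spend all six slots on aminotransferases. The conversion rate is unmeasured, so I can't assume a safe delay.

Isolated mercaptopyruvate conjugate won't establish transamination, then. I'll start with LC-MS of fresh crude extract, beside a precursor-free control, looking for m/z 295.025 eluting ahead of 296.009 in negative mode. Next I'll feed conjugate made with [¹³C₃,¹⁵N]cysteine, since carbon labels alone can't follow nitrogen. If the earlier peak gains four daltons, enzymes that oxidize amino groups go first, with L-amino acid oxidases as plausible candidates. Both routes could operate, so I'll test gut extracts for oxygen and keto acid dependence before fixing the list.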